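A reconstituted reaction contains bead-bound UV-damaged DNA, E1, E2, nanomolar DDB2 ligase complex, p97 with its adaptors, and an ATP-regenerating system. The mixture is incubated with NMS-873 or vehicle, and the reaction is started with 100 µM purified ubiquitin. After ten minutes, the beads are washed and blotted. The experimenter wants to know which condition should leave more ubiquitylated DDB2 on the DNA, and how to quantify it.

Bound conjugates equal those formed minus those released. In cells, prior p97 inhibition can also cut formation, probably by draining free ubiquitin, although reports conflict and each system needs checking.

This reaction receives 100 µM fresh ubiquitin at the start, so there is no earlier drain. Formation should be equal in both tubes, while the inhibitor slows release. The inhibited beads should therefore hold more conjugates.

Preincubate as planned. Measure modified DDB2 on equal amounts of beads, and confirm enrichment by dividing the inhibitor value by the vehicle value.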